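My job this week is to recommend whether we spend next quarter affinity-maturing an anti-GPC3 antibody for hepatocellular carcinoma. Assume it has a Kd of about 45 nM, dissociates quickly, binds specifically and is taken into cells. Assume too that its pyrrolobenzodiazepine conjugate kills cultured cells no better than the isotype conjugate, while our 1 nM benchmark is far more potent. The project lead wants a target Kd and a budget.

A quick memo saying "mature it to 1 nM" could commit us to replacing our better drug. Among GPC3 conjugates with this payload, a moderate binder can resemble isotype in culture yet hold xenografts down at doses where tumors return under much tighter binders. So I cannot get a target Kd from these killing curves.

What I need first is one xenograft experiment with our present conjugate, the benchmark and isotype, at equal molar doses and matched drug loading. Dose matters most, since generous dosing makes the candidates tie. I will propose 3 and 1 mg/kg, stepping down again if they remain level. Measurements must run six to seven weeks, because a tumor can stay quiet for a month before regrowing. Tolerability gets its own assessment.

If ours beats isotype and lasts at least as long as the benchmark where the benchmark gives only partial control, poor culture potency is no reason to engineer it. If it loses, maturation is back on the table. My recommendation is to fund the mice and hold the maturation budget until then.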